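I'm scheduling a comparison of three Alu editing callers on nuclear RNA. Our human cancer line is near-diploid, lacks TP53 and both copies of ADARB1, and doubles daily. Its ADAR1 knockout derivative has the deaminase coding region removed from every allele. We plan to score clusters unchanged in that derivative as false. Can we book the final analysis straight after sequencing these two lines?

Most people would ask about lingering ADAR1 activity, but deleting every copy of the catalytic region settles that.

The subtler issue with any single knockout is that a second route can maintain the product and make real signal look spurious. Here that would be ADAR2, which can support nearly half of clustered Alu editing, especially in introns. Labs differ on the amount, so it needs checking in cells that have the enzyme. Yours cannot make it, because ADARB1 is its gene. Your derivative already lacks both active editors.

Book the analysis as planned. Discover clusters in pooled parental replicates and recount them in both lines. Among those with good coverage, accept any reduced by at least 85%, score unchanged ones as false, and leave the rest ambiguous.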